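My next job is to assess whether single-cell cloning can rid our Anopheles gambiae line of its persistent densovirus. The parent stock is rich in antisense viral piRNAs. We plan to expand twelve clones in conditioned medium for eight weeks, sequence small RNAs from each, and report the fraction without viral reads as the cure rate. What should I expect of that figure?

Success is being defined as the disappearance of a response. A response needs both its trigger and the machinery to answer it, so it can vanish while the trigger remains. T cell screens have a similar trap: cells able to kill a tumour may not divide on meeting it, possibly for want of extra stimulation, and get written off as unreactive.

For me, the trigger is the virus and the response is piRNA production. Any clone that keeps the first without the second will inflate the cure rate. I can't predict how many will.

I do know that densovirus can persist in one stock with essentially no small RNAs while another stock of that line makes plenty, so the parent guarantees nothing about its clones. I'll treat blank clones as undetermined and test each by PCR on DNA and random-primed RT-PCR, with two viral amplicons, a host gene and the parent as positive control. Only controlled negatives will count, as "virus not detected".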